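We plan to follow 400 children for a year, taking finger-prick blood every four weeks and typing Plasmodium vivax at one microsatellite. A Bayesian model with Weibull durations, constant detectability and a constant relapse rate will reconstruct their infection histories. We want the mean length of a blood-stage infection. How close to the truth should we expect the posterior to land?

Consider what your data look like when something ends and then returns under the same label. With gaps between observations, they can look exactly as they would if it had never left. Wherever two histories leave the same record, the model's preferences help decide between them, and any consistent preference becomes an error that won't average out.

Your label is the allele, which a relapse can share with the preceding infection. Ninety days of continuous carriage can therefore be read as three 30-day episodes. The ambiguity alone doesn't tell you which reading wins, but this kind of model is known to favour splitting. That shortens both the infections and the waits between them.

So expect duration and time to relapse both to come out too short, even if the credible intervals are narrow. To see how much is at stake, simulate your four-weekly design over a grid of durations, Weibull shapes, detectabilities and relapse rates, including durations several times your estimate. Refit with unchanged priors and plot estimated against true values. Any true duration that produces an estimate like yours remains plausible. Unless the long ones are recovered, report your figure as a probable lower bound, and say that the true mean may be much longer.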